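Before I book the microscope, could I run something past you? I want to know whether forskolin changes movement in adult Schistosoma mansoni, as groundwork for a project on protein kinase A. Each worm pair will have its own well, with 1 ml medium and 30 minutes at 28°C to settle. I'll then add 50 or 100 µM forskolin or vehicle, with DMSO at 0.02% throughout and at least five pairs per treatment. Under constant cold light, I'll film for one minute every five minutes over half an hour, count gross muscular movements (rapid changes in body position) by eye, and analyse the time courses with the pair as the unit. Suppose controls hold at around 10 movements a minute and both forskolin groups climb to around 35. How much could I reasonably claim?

Counting by eye does leave room for judgement about where one movement ends and another begins. That could plausibly shift a score by a few counts, but explaining your result would take about 25 extra movements every minute. At roughly one movement every two seconds against one every six, the difference should be obvious on film and slow enough to count. Settling, lighting and solvent are matched, and steady controls argue against a handling effect.

Do check your stock arithmetic, because 100 µM at 0.02% DMSO requires 500 mM forskolin, which may not dissolve. Precipitation would make your stated doses unreliable, though it wouldn't readily create the response. If necessary, use a weaker stock and match the higher DMSO in every well.

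I'd book the microscope. You could claim that forskolin increases gross movement frequency about 3.5-fold in paired adult worms under these conditions. Similar responses at both doses suggest a plateau, but say little about potency. Since forskolin stimulates adenylyl cyclase, the result would be consistent with cAMP regulating motor activity and good groundwork for your project. Attributing it to PKA would need a further step, such as blocking the response by PKA inhibition or knockdown.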